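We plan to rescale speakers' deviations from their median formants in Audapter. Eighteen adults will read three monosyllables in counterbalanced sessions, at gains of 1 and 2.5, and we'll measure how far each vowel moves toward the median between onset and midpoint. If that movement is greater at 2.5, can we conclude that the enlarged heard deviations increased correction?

Relying on a nominal setting can mislead when it is meant to abolish something. A supposedly dead enzyme can still stop yeast growing, probably through residual activity. Likewise, Audapter's gain 0 can leave about half the measured deviation, probably because processing errors dominate once the intended deviation is tiny.

That problem needs attenuation, and neither of your sessions attenuates. At 2.5, Audapter delivers close to the requested magnification on average, and your argument doesn't require anything to vanish.

Go ahead with the settings as planned, and compare the sessions within speakers. Reliably greater movement, for comparable starting distances, would support your conclusion that magnifying heard deviations increases correction.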